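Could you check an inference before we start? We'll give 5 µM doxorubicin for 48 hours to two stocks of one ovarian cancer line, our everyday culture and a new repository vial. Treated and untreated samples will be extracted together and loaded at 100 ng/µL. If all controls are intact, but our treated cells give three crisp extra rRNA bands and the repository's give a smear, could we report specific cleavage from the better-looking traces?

A smear usually raises fears of careless handling, but intact controls from the same extraction make that unlikely.

Consider instead that you'd be making your familiar stock the definition of normal. Stocks acquire defects during their upkeep, and these get built into the conclusions. Fly workers can miss a mutation's harm to embryos because their trusted inbred control hatches badly itself.

Your everyday culture may have acquired Mycoplasma. Diffuse fragments are the typical response of clean cells to doxorubicin, and infection can replace them with discrete bands. You could be publishing the artefact and rejecting the real result.

Test both sets of cultures for Mycoplasma by PCR before saying anything about cleavage, since band shape alone can't diagnose infection. If yours is positive, cure it, retest it and repeat the treatment. A shift to smearing would point to infection, and only bands that persist in clean cells merit mechanistic work.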